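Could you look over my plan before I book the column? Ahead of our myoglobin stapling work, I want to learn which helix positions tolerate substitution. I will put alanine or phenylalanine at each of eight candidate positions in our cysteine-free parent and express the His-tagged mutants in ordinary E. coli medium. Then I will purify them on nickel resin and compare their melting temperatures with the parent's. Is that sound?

Yes, it is. Purification becomes a concern once myoglobin carries a cysteine and an encoded electrophile. Those chains can link together, and tagged, nickel-purified preparations can contain oligomers that make a useful site look poor. Your scan uses only alanine and phenylalanine in a cysteine-free background, so neither reacting partner is present. Recloning these mutants without tags would gain you nothing. Purify them and the parent on nickel, check purity on a gel, exchange everything into the same buffer, and go ahead with the melting curves.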